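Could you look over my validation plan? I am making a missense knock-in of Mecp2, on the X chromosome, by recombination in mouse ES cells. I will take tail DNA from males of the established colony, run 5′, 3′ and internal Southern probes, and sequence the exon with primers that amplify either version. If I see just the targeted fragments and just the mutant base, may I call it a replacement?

Yes, you may. A normal copy retained in a tandem duplication escapes these checks when a second chromosome supplies normal sequence anyway, as in an autosomal heterozygote. Your mice are males with a single X, and they come from the final line. Any retained normal exon would therefore show up in the very trace you plan to collect, so a copy-number assay would add nothing on this question. Run the blots and sequencing as proposed, and with only targeted fragments and mutant sequence, report replacement and begin phenotyping.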